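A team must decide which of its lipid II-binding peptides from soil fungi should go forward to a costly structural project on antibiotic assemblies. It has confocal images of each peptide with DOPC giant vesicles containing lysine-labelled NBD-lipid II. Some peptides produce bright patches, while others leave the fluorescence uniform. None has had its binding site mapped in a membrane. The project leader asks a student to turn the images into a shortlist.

**Question 1. Can the student drop the peptides that gave uniform fluorescence?**

No, because that could discard the very peptides that assemble by engaging the pentapeptide stem. A dye on its lysine may interfere with binding or subsequent assembly and give a completely negative image. Only membrane data showing an uninvolved stem would remove this concern. A micelle model or a mobile lysine side chain would not suffice. The supporting evidence is qualitative and limited to one ligand, so these peptides should be marked as unresolved and retested.

**Question 2. How should they be retested?**

The dye belongs at the distal end of the lipid tail. Phosphorylate omega-azido undecaprenol and incubate it with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. React the resulting azido-lipid II at 0.1 mM with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight at room temperature in darkness. After purification on DEAE cellulose, measure the yield by phosphate assay.

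Incorporate about 0.4 mol% into DOPC vesicles electroformed in 300 mM sucrose. Add these to each peptide in 300 mM glucose on BSA-coated slides, and score patches at 488 nm against untreated vesicles. For remaining negatives, compare binding to labelled and native lipid II, remembering that tail labels can also interfere and that binding does not guarantee assembly.

**Question 3. What should earn a peptide its place on the shortlist?**

It should assemble with native lipid II, since fluorescent patches prove neither oligomerisation nor a killing mechanism. Use atomic force microscopy at 1 mol% lipid II, or solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled peptide at 0.5 mol% lipid II to limit crowding. Include membranes without lipid II. To judge physiological relevance, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, and check whether assembly begins near the peptide's minimum inhibitory concentration.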